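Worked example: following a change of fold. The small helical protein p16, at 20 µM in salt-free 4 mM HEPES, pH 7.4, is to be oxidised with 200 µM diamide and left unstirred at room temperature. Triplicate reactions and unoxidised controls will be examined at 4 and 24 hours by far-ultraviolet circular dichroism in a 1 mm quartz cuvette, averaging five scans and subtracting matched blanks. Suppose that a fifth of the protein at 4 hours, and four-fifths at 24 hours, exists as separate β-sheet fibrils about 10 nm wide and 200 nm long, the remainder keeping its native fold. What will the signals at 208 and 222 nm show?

Your spectrum will be a population-weighted sum of native protein and fibrils, provided that everything stays in the beam and enough light gets through. Native p16 has helical minima near 208 and 222 nm, whereas β-sheet usually gives one shallower minimum near 216 to 218 nm.

Settling could remove protein and mimic helix loss, but it would require movement over millimetres. Separate fibrils of this size would sink only micrometres to tens of micrometres a day, as a rough estimate, and diffusion easily counters that. They are also too thin to cause much scattering or absorption flattening. Large clumps would matter, but you have specified separate fibrils, and low salt favours their staying apart.

HEPES and diamide both absorb ultraviolet light, so they could do more than buffer and oxidise. At these concentrations in a 1 mm cell, however, diamide should add less than roughly 0.1 absorbance units, and HEPES becomes troublesome mainly near and below 200 nm. Both of your wavelengths should remain usable. Adsorption to the quartz is similarly minor: at about 0.3 mg/mL, a monolayer would take only a percent or two of the protein.

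You should therefore see both signals become less negative, slightly at 4 hours and markedly at 24 hours, while the unoxidised controls stay essentially unchanged. Each will equal 0.8 times the native value plus 0.2 times the fibril value at 4 hours, with those weights reversed at 24 hours. For illustration, if fibrils give a third of the native signal at 208 nm and three-fifths at 222 nm, you would retain roughly 87% and 92% at 4 hours, then 47% and 68% at 24 hours. The exact values depend on the fibril spectrum, but the double minimum should give way to a broad trough near 218 nm, reflecting a real change of fold.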